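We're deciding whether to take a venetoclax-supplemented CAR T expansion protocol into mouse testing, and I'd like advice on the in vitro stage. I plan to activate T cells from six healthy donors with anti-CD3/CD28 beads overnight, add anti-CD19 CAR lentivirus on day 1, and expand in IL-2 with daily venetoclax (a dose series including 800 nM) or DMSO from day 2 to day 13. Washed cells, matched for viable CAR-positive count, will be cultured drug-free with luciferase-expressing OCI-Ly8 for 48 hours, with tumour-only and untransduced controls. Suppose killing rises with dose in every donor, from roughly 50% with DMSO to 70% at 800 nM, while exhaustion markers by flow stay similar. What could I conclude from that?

You could conclude that expansion in venetoclax yields CAR T cells that kill OCI-Ly8 better in vitro, and that is good grounds for mouse testing.

The gain rises with dose and appears in all six donors, each compared with their own DMSO cells. Matching viable CAR-positive counts removes a simple difference in effector number, while washing and drug-free co-culture make direct killing by venetoclax unlikely. Your untransduced controls show how much killing is independent of the CAR. Similar exhaustion markers mean that the gain comes without an evident cost on that panel.

Prolonged exposure could act partly through targets other than BCL-2, and this experiment does not distinguish those routes. That would matter for a claim about mechanism, but your decision is whether the protocol makes a better product. The mice will receive cells made by the same process, whichever target is responsible.

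I would take 800 nM forward against donor-matched DMSO cells, at equal viable CAR-positive doses, and measure tumour control and persistence.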